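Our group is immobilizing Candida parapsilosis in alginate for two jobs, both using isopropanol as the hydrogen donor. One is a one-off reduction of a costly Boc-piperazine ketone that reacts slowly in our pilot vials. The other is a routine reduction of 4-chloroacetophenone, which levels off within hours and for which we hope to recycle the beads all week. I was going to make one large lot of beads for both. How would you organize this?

Make one slurry, but set it with zinc for the costly ketone and calcium for the recycling job. Using calcium throughout could leave valuable material unreacted, since fresh zinc beads can carry slow, amine-containing ketones markedly further. Easy ketones finish about level in either gel, and calcium keeps more activity over many cycles, though you should still expect to lose over half by around the sixth.

Drip the slurry into the respective chlorides, chilled and at 2% w/v, to make 1.5–2 mm beads. Allow both the full 12-hour cure, which zinc beads tolerate despite the metal's toxic reputation. Wash three times with 50 mM Tris at pH 7.5.

Experience with this effect is limited to one strain and a few ketones, so first spend a little piperazine substrate on both gels. Shake 0.3 g beads per mL in 25 mM Tris, pH 7.0, at 30 °C with 10 mM ketone and 4% v/v isopropanol. Read conversion at 2, 4, 8 and 24 hours. If zinc wins with good enantiomeric excess, commit the remainder to unused zinc beads.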